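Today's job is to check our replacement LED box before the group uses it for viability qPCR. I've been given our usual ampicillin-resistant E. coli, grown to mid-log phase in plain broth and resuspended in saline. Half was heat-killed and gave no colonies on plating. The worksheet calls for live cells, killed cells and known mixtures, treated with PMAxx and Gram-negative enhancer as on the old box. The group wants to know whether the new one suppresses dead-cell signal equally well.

Seeing ampicillin resistance and enhancer on one page makes me pause. When cells have just been exposed to ampicillin, dye plus enhancer can silence them even if they are resistant, and live and killed controls won't show it. But that takes actual drug exposure. These cells went from plain broth into saline, and resistance is merely a trait of the strain. Drug-free E. coli tolerate the enhancer, and my controls are the very material my mixtures are made from. The worksheet is fine as written.

1. I'll adjust both suspensions to the same density, equivalent to roughly 10^7 CFU/mL before heating, and prepare all-live, one-tenth-live, one-hundredth-live and all-killed samples in triplicate.
2. I'll split each into a no-dye portion and two dye portions, one for each box. The dye portions get 1× enhancer and 25 µM PMAxx.
3. After 10 minutes in the dark, I'll illuminate for 10 minutes on ice, using the same tubes and volumes on both boxes.
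4. I'll extract everything together and run one qPCR plate, including no-template wells to catch contamination.
5. For each sample and box, I'll calculate ΔCt = Ct with dye − Ct without dye. Live cells should barely shift, and killed cells should shift by many cycles.
6. I'll check the mixtures against the dye-treated live sample. With efficient amplification, each tenfold drop in live cells should add about 3.3 cycles, until leftover dead-cell signal sets a floor.
7. I'll pass the new box if it matches the old one within our usual replicate scatter. If killed cells amplify too early, I'll check light coverage. If live cells shift, I'll check whether the tubes warmed up.

There is no reason to add antibiotic-exposed controls or to drop the enhancer. I'll book the cycler for this afternoon.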